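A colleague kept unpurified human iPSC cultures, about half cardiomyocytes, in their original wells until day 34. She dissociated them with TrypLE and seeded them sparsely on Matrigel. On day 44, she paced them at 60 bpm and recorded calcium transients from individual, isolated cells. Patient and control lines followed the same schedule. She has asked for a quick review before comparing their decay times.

Go ahead with the comparison as planned. Dissociating unpurified cardiomyocytes after about day 20 is a concern when they must rebuild a sheet for conduction measurements, because older cells tend to reconnect poorly. Her recordings come from isolated cells, so the result does not depend on a wave passing between neighbours. There is no reason to repeat the work with earlier replating. She should fit the decays in the same way for both lines, summarise them by differentiation batch, and report the difference with its uncertainty.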